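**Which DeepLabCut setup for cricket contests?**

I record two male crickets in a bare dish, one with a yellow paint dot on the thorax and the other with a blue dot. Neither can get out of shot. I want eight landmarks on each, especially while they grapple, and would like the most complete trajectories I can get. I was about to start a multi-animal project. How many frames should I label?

**Best answer:** Project type probably matters more than frame count. Multi-animal mode drops points while sorting tangled bodies into individuals, even with abundant labels. Since your males look different, use a single-animal project with 16 parts: `yellow_head`, `blue_head` and so forth. It always predicts all sixteen.

Label both crickets, include lots of grappling, and add about 200 frames per round until held-out accuracy plateaus. Support comes mainly from mice, so check which mode correctly recovers the larger share of all your hand-labeled test points, and watch for misplaced ones.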